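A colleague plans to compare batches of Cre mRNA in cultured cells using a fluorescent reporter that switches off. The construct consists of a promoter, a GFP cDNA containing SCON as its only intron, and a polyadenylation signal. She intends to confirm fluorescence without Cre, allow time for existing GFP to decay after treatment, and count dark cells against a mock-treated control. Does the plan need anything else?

The plan is sound. Artificial introns can cause trouble inside internal exons, where their donor may reach the next native exon and cut out the intervening coding sequence. Experience with that differs among laboratories, so such alleles need individual splicing checks.

Here, however, SCON is the sole intron, and the transcript ends at the reporter's own polyadenylation signal. There is no later exon to join and no downstream junction to measure. Her fluorescence check will establish that the unrecombined reporter works. She should compare the batches as proposed.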